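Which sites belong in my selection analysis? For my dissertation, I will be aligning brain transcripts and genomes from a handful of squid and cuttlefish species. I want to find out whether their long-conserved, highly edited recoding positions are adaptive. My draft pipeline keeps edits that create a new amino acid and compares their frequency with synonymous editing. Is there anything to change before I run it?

The customary filter keeps only novel residues, but it treats "G was once tolerated" as "G is now preferred" and can throw away adaptation. Remove it, and ask how often edited A becomes genomic G.

Some labs find that this happens less at recoding than at synonymous edited sites, and others find the reverse. See whether your answer moves with the taxa included or, separately, the ancestral editing rule.

Then try this for each path:

1. Ignore the tested descendant when calling ancestral editing, since G erases the evidence. Require two edited off-path species, at least one from that ancestor.
2. Count strong (over 10%) recoding and synonymous sites, N and S, and weak (under 5%) ones, Nw and Sw.
3. Under a null where each site just prefers one base, allow at most NA = S × Nw/Sw to prefer A.
4. Expect NA × RN + (N − NA) × RS substitutions. The rates are nonsynonymous and synonymous A-to-G backgrounds from conservation-matched unedited adenosines in edited genes, taken both within and beyond 200 bases.
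5. Simulate with count and rate uncertainty to get a lower-tail P.

If editability is useful, as seems likely for some sites, you should see too few substitutions. Argue for adaptation only if that gap outlasts all these checks and alternative trees and cutoffs.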